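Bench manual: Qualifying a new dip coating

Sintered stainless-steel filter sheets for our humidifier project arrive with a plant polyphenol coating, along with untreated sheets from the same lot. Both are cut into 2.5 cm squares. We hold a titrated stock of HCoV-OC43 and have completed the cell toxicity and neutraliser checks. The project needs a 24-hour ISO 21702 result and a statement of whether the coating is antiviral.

The customary treated-versus-untreated comparison can miss an active coating, because wet steel filter alone may lower recoverable OC43 ten-thousandfold or more within a day. Evidence across steels is thin, so test each lot.

1. Inoculate at least three sterile plastic dishes beside the squares, keeping volume, film, timing and recovery identical. Without them, steel activity and natural decay are indistinguishable.
2. Harvest additional untreated squares at once to fix the starting level, U₀.
3. After incubation, obtain mean log₁₀ titres per cm² for plastic (P), untreated (U) and treated (C). Verify minimum control recovery, and shorten contact if P and U both collapse, since little remains to measure.
4. Record U₀ − P for decay, P − U for steel, U − C for the standard result and P − C for the whole article. Mark the last as outside the standard and possibly including metal effects.
5. If steel is active, dry 75 µL on each surface, uncovered in the safety cabinet for about three hours, then recover and titrate. Steel may be inactive over this exposure.
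6. Require U near P before attributing U − C to the coating, remembering that retention also lowers recovery.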